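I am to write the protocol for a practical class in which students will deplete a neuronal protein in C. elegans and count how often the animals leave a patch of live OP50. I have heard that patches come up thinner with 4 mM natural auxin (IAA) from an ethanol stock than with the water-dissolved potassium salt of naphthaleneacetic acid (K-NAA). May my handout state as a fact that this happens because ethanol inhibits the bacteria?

Each patch grows on agar containing both the auxin and its solvent, so its thickness can reflect either. Near 4 mM, OP50 does grow worse with IAA or free naphthaleneacetic acid from ethanol than with K-NAA from water. I can print that plainly.

I cannot be as firm about why. Moving to K-NAA removes the ethanol and replaces an acid with a salt in one step. My wording will be: "The poorer growth is probably due to the ethanol, the free-acid form or both, although product purity may contribute."

The practical choice doesn't wait on that explanation. Students could mistake a response to scarce food for a neuronal defect, so I'll start with 1 mM K-NAA, using 4 mL of 250 mM aqueous stock per liter of cooled agar.

Before term, I'll score leaving on both K-NAA and IAA, with untagged animals and matching solvent plates, because phenotypes can differ in either direction. The handout will give the growth difference as fact and its cause as likely.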